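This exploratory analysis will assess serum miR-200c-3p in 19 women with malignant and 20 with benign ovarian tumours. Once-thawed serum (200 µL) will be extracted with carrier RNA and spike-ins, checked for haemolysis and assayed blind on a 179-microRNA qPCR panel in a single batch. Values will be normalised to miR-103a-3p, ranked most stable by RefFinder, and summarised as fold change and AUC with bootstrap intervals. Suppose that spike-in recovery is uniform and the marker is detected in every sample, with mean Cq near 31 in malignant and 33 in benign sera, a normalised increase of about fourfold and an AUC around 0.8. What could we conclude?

Let's follow a miR-200c-3p molecule from the blood. It travels inside a vesicle or bound to Argonaute, which shelters it from RNases while the sample clots, spins and waits. Freezing largely halts decay, and one thaw should leave most copies intact. Lysis strips away its protection but denatures the RNases too, and carrier RNA limits losses on surfaces. Spike-ins cannot report on what happened before extraction, but to produce our result, earlier handling would have to destroy about three quarters of the marker selectively in benign sera. Nothing here suggests that.

Our reference, miR-103a-3p, makes the same trip, although platelets and blood cells can add copies during clotting. Could it differ between groups and manufacture the signal? It would need to be about fourfold lower in malignant sera, and a good stability ranking alone wouldn't exclude some group difference. But we can check the arithmetic. The raw marker Cq values, 31 and 33, already differ by two cycles, or about fourfold, from equal serum volumes with uniform recovery. Normalisation gives the same answer, so the reference means must be nearly equal.

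Finally, our molecule reaches the PCR well with relatively few companions. At Cq 33, sampling noise might add roughly half a cycle of scatter. That is well below the group difference, and it would tend to blur the separation. Detection in every sample also means that no substituted values are driving it.

We can conclude that serum miR-200c-3p is about fourfold higher in the malignant group and discriminates moderately well in this cohort, without the reference creating the effect. With 39 women, an AUC of 0.8 has a rough 95% interval of 0.65 to 0.95. It is a promising exploratory marker that needs independent validation, particularly if it was picked from the 179 after seeing the data.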